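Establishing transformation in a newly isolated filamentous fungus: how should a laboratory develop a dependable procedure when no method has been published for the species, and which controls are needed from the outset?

Adapt a method from the closest transformable relative, and establish selection, cell survival and DNA delivery separately. PEG treatment of protoplasts is the usual starting point, while Agrobacterium is better when the wall resists digestion.

First identify the isolate, freeze a purified stock and obtain biosafety approval. Test hygromycin, nourseothricin and G418 at roughly 25 to 400 µg/mL on the actual regeneration medium, because osmotic stabilisers alter sensitivity. Choose a proven fungal resistance cassette with a fluorescent reporter.

Next, digest young germlings, varying culture age, enzyme, time and stabiliser until you obtain about 10 million protoplasts per reaction. Begin with 5 to 10 µg of DNA, 40% PEG, 50 mM calcium chloride and overnight recovery before selection. Compare sorbitol, sucrose and mannitol at equal molarity in the transformation buffer and PEG solution, crossing them with 20, 40 and 60% PEG if transformants are scarce. Many fungi do well in sorbitol or sucrose, but some, such as Ilyonectria, may need mannitol. Choose by transformant count, because the best sugar for regeneration can nearly fail here.

From the outset, plate no-DNA cells with drug to measure background, and without drug before and after PEG to measure survival. Include a water-diluted sample to reveal walled contaminants, and a known transformable strain to check that DNA and solutions are sound. Poor survival calls for gentler digestion, whereas good survival without transformants points to delivery or marker expression.

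Purify candidates through single spores or hyphal tips, confirm integration by junction PCR or Southern blot, and check stability without selection. Consider the procedure dependable once three independent preparations succeed, and try Agrobacterium if several well-controlled rounds fail.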